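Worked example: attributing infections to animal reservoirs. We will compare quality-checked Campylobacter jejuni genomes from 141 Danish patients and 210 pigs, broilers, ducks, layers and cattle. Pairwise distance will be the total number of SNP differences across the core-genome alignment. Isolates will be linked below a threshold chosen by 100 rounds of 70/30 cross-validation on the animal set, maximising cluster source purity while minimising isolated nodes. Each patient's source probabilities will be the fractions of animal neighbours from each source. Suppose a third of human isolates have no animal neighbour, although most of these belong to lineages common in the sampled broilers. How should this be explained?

The obvious reading is that these patients, about 47 people, acquired their infections from something outside the sampled reservoirs, such as imported food, water, pets or wild birds. That requires a large SNP distance to mean that two isolates have no recent common ancestor.

In C. jejuni, this often fails. The species is naturally transformable and recombines frequently. A point mutation adds one SNP, whereas a single imported fragment of a few kilobases, from a strain differing by 1–2%, adds roughly 30–100 at once. An import from C. coli can add hundreds. Because our distance counts every SNP, a few such events can push a patient's isolate beyond a tight threshold even when it is otherwise nearly identical to a broiler isolate.

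Cross-validation does not remove this distortion, since it tunes the threshold on the same distances. Rewarding source purity also tends to favour tight clusters, particularly in lineages shared between hosts. With only 210 animals across five sources, many broiler strains will have no close representative anyway. The fact that most unlinked isolates belong to common broiler lineages fits missed links, although it does not prove broiler origin, because generalist lineages also occur in cattle and imported poultry.

To separate the explanations, examine where the SNPs lie between each unlinked isolate and its nearest animal relative. Dense blocks on an otherwise near-identical background indicate recombination. Then mask recombinant regions within each lineage, or use core-genome MLST, which counts an altered gene once, and retune the threshold. Isolates that gain neighbours were separated by the distance measure. Those that remain distant may reflect sparse sampling or another source.

The unlinked third therefore cannot be taken as evidence of an unknown reservoir. Report them as unattributed, with recombination-inflated distances and incomplete sampling as the leading explanations, and recognise that excluding them may understate the broiler contribution.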